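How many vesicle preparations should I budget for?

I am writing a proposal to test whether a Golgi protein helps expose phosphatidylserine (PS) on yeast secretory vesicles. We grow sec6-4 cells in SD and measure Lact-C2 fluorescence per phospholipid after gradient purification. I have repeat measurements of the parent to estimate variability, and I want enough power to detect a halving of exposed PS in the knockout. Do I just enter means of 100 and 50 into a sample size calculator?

Those means could leave you badly underpowered, because halving exposed PS does not halve the fluorescence. Part of the signal is independent of PS, and that part varies with the growth medium.

Run a pilot with your parent and a sec6-4 cho1Δ strain carrying the same probe, both in your SD with 1 mM ethanolamine. Let b be the cho1Δ fluorescence per phospholipid divided by the parent's. A halving then predicts a reading of 100 × [b + 0.5 × (1 − b)].

In SD, b may approach two-thirds, though this is poorly established and your pilot should decide. You would then be distinguishing 100 from about 83. At the same scatter, a difference one-third as large takes roughly nine times as many preparations. Rich medium may reduce that cost if your knockout survives the temperature shift in it.

Budget for cho1Δ in every preparation, and report (knockout − cho1Δ) / (parent − cho1Δ) with its uncertainty. This assumes a shared background and a linear response above it. If the pilot controls overlap, improve the assay first.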